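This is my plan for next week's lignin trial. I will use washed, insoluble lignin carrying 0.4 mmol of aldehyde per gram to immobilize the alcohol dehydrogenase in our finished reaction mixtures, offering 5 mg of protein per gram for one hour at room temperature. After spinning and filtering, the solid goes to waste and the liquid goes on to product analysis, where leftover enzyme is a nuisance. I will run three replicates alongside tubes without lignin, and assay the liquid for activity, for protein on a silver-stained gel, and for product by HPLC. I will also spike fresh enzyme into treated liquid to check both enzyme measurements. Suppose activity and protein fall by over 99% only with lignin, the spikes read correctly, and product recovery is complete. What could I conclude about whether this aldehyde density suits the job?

The job is to get enzyme out of the liquid while leaving the product in it, so I need to judge the result against those two requirements. Loss of activity alone could mean that something leaching from the lignin had inhibited the enzyme or spoiled the assay. But the protein would also have vanished from the gel, and fresh enzyme would read correctly by both methods in treated liquid. That leaves little room for enzyme that is present but hidden.

The enzyme could also stick to the tubes or filter, or precipitate during the hour. My tubes without lignin go through the same handling and, in this outcome, keep their enzyme, so the removal belongs to the lignin. Lignin can take up small organic molecules too, which would bias the analysis, but complete recovery by HPLC answers that for my product in this mixture.

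What I cannot tell is how the protein is held. Aldehydes can form imines with lysine side chains, yet lignin also adsorbs proteins well through hydrophobic and other noncovalent contacts. I am offering about a tenth of a micromole of enzyme subunits per gram against 400 micromoles of aldehyde, so the groups are in vast excess, but that does not prove they participate. Would the distinction change my decision? It would if I meant to reuse the solid and needed the enzyme to stay attached and active. Here it only has to stay on through one spin and filtration before being discarded, and I am measuring the liquid after exactly those steps. An aldehyde-free comparison would explain the binding without changing what I do.

With three replicates agreeing, I could confidently conclude that lignin carrying 0.4 mmol of aldehyde per gram suits this cleanup at the loading and conditions tested. I would make no claim that the density is optimal or that it causes the capture, and the job requires neither. I will run the trial as written and adopt the material if those results hold.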